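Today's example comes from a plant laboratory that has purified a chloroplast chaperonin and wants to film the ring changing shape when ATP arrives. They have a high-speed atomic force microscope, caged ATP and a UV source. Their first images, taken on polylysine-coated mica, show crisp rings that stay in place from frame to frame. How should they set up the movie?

I would change the surface first. A coating that holds a protein that still may also restrain its subunits or sequester ATP, making a response of seconds take minutes. Cover fresh, uncoated mica with 1 M KCl, 10 mM Tris-HCl, pH 8.0, for 30 minutes, rinse into imaging buffer, and adsorb the protein. Record a baseline, then uncage while scanning. Your rings will wander, so locate them in every frame, align them, and average about ten per time point. This advice rests on one channel, P2X4, so compare surfaces yourselves and keep the weakest attachment that allows imaging.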